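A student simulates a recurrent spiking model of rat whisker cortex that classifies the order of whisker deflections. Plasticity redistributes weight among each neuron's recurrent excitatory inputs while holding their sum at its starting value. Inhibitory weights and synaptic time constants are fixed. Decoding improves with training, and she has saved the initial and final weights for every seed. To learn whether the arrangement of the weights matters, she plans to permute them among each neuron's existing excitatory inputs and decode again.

**1. When does a shuffle exaggerate the value of learned wiring, and does that apply here?**

It does so when plasticity helps by shifting the overall excitation/inhibition balance while also fitting inhibition to each neuron's drive. Shuffling can then leave strongly driven cells under-inhibited and ruin decoding, even though random wiring at the new balance would have worked. That situation calls for a never-trained random network scaled to the final balance.

Here, every neuron keeps its summed excitation and its inhibition through both training and permutation. The scaling factor, final balance divided by initial balance, is 1. Her initial network is therefore already a random network at the trained balance, and she can go ahead as planned.

**2. How should she carry out the comparison?**

For each seed, she should make several permutations of the trained excitatory weights within each receiving neuron. She then switches plasticity off and presents the same stimuli to the initial, trained and permuted networks. As a routine check, she compares firing rates, interspike interval variability, pairwise correlations and the variance explained by the leading principal components during stimulation.

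Each network needs a freshly trained readout, since the old one could fail merely because responses have changed. She scores all of them on held-out trials and reports trained minus permuted accuracy alongside trained minus initial accuracy, with intervals across seeds.

**3. What can she conclude?**

If permutation returns accuracy to about its initial level while the firing regime stays comparable, the result supports a benefit from the learned arrangement. If accuracy stays high, the new weight values suffice without their particular placement. An intermediate result suggests that both contribute. Her conclusion applies to this task at this difficulty, and if scores are near ceiling she should repeat the test with more similar deflection sequences.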